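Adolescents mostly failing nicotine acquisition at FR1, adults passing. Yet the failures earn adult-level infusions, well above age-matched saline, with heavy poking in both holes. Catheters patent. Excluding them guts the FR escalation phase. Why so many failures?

Most likely your criterion is failing them, assuming it includes an active:inactive ratio. Adult-level intake well above saline suggests that nicotine is reinforcing, but at FR1 a few pokes earn all the drug an animal wants, so heavy background poking easily drags the ratio below 2:1. Check which part of the criterion each animal missed, then consider these causes in order.

1. Exploratory poking is masking the preference. Nose poking comes naturally, especially to adolescents, and costs almost nothing. Carry every patent animal through FR2 and FR5, with three to five sessions at each. If this is the cause, active pokes will climb to defend intake while inactive pokes stay flat or fall.

2. Nicotine is stimulating activity in general. This could also put infusions above saline, so that comparison alone doesn't settle it. Here, both holes will stay similar and infusions will drop roughly in proportion as the ratio rises. A yoked nicotine group would confirm it, since it should poke about as much as the self-administering animals.

3. They want the drug but haven't learned which hole delivers it. Suspect this if both holes rise together with the ratio while intake holds. Add a few sessions and a distinct cue at the active hole, or use levers in the next cohort, for both ages.

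Escalation is therefore your quickest test as well as the phase you want to save. Count animals that reach 2:1 there, over a window chosen beforehand, as late acquirers and keep their escalation data. Don't reapply the intake threshold, because intake falls as the price rises. Meanwhile, check that you count timeout pokes the same way in both holes, since dropping them only from the active side deflates the ratio.

For the next run, advance on patency and intake above the upper 95% confidence limit of the age-matched saline mean, and judge discrimination at the end of FR5 using the same rule for both ages. For this cohort, disclose the change and report results with and without the original exclusions, because keeping only the passers selects unusual adolescents and can exaggerate the age difference in acquisition. If discrimination never appears, count them as non-acquirers, and swap the active hole or substitute saline before claiming reinforcement. Don't spend extra days at FR1 waiting for them to pass, as they will age out of adolescence.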